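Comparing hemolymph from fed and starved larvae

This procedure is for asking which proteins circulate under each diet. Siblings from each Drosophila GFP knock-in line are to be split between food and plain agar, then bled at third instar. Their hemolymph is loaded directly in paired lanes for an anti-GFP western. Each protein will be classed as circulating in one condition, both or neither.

1. Include several similarly tagged proteins known to circulate under each diet. Direct hemolymph blots miss on the order of half or more of circulating fusions, and one control cannot measure that loss.
2. Match their loads to the candidates' and add untagged larvae, so that background is recognisable.
3. Count the undetected known proteins for each diet, because this estimates how often blanks mislead.
4. Where many go undetected, infer nothing about secretion or expression from an empty lane. Mark it inconclusive, and require an independent assay before assigning "neither".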